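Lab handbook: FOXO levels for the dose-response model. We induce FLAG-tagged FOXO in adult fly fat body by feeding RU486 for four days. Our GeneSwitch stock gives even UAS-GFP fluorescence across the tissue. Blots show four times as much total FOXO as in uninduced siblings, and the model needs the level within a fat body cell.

1. Stain induced and uninduced tissue for FLAG under the blot's conditions. Even GFP shows driver activity, but FOXO may accumulate in only a minority of cells.
2. Measure every DAPI-marked cell, so that negatives count.
3. If all cells shift together, use the blot ratio, B. Otherwise, find the fraction, f, above a threshold set from uninduced tissue, because blots average responders with nonresponders.
4. Model responders separately at 1 + (B − 1)/f times baseline, assuming similar cells and unchanged nonresponders. If one-third respond, our fourfold becomes tenfold.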